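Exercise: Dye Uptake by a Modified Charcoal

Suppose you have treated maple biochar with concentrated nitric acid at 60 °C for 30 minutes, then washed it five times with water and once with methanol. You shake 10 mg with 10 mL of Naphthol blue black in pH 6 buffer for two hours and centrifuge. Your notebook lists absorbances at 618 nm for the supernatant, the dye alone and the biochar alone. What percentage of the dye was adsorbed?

These three readings cannot yet answer the question. Char oxidized this strongly may release brown fragments even after all those washes. The fragments are thought to associate with dissolved dye, and the band can move about 35 nm toward longer wavelengths. Absorbance at 618 nm then falls even if no dye leaves the liquid. Subtracting the biochar reading removes the brown background but leaves the band displaced.

Shake another 10 mg in 10 mL of plain buffer for two hours and centrifuge. Record complete spectra of this extract, your supernatant and the dye control. Subtract the extract from the supernatant and see whether the peak's position and shape match the control as closely as replicates match each other. Comparing standards made in extract and in buffer is a sensible, though untested, further check.

With shape and response intact, report 100 × (C0 − Cf)/C0, where C0 and Cf are the control and remaining concentrations. With a shift, report that this assay cannot quantify adsorption, even at the new peak. Consider gentler oxidation, but scan that product too, since safe conditions are poorly mapped.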